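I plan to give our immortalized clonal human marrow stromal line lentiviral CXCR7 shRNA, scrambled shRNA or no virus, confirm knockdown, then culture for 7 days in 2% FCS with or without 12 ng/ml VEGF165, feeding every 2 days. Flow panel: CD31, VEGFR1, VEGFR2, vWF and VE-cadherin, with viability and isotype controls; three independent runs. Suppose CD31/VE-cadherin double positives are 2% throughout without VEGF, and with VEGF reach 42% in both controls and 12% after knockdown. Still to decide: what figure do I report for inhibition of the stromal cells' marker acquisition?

The figure depends on whether knockdown and control cultures differ in anything besides CXCR7. Scrambled shRNA supplies the matched exposure to virus and hairpin, and its agreement with uninfected cells at 42% shows that transduction has no appreciable effect. The 2% background is also shared, so it can be subtracted from each arm.

One concern is that VEGF might expand contaminating endothelial cells or progenitors. That would not cancel, because knockdown could then be inhibiting their growth. Going from 2% to 42% by outgrowth alone requires about a 35-fold advantage, or five extra doublings in a week in low serum. More decisively, this is an immortalized clonal line, so the mixed populations found in primary marrow isolates have been removed by cloning. Contamination is an unlikely explanation.

Selective loss of marker-positive cells after knockdown could also lower the percentage. To explain the whole fall, it would have to remove about 80% of those cells while sparing their neighbours. Nothing given suggests this, and continuing death on that scale would probably show in the cultures and viability stain.

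VEGF adds 40 percentage points in the scrambled control and 10 after knockdown, so inhibition is (40 − 10)/40. The figure to report is 75% inhibition of VEGF-induced CD31/VE-cadherin double positivity by CXCR7 shRNA at day 7, alongside the raw values of 2%, 42% and 12%. The uncorrected reduction, about 71%, includes background that VEGF did not induce.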